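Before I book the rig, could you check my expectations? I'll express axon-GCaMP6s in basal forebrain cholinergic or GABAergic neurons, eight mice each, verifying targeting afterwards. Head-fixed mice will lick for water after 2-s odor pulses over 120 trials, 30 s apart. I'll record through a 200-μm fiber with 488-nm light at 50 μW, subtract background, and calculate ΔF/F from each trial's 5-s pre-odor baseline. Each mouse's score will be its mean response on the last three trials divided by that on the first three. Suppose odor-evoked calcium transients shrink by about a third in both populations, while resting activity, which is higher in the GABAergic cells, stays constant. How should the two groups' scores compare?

Besides exciting GCaMP, the light bleaches it, and the more active GABAergic axons could bleach faster because the calcium-bound indicator absorbs more at 488 nm. However, 50 μW through this fiber is only about 1.6 mW/mm² for roughly an hour. Bleaching also reduces the transient and its baseline together, so trial-by-trial ΔF/F cancels it, except for any unsubtracted background. As a rough example, if residual background were 30% of baseline and the groups bleached by 10% and 20%, their scores would be about 0.65 and 0.62. That gap is small beside the decline being measured.

The indicator also buffers calcium and responds nonlinearly. Higher resting activity raises baseline fluorescence and can make GABAergic ΔF/F smaller, but a constant scaling factor cancels when late responses are divided by early ones. A substantial group difference would require quite different operating ranges, such as one population nearing saturation, and higher resting activity alone does not imply that.

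Both groups should therefore score about the same, near two-thirds, even if their raw ΔF/F amplitudes differ. The planned normalization suits this comparison.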